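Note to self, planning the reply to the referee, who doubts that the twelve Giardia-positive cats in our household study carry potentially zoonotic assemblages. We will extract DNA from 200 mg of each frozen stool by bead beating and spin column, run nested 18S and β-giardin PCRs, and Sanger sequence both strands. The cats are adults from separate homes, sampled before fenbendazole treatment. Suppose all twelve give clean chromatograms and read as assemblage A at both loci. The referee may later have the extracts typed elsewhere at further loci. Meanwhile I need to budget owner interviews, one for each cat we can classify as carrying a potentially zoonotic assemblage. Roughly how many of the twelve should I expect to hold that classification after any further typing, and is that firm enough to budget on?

Cats commonly carry the feline assemblage F, so I first wonder whether I could be mistaking F for A. A short 18S fragment discriminates poorly between close relatives, but β-giardin separates these two, and I would have clean reads on both strands. Fenbendazole cannot have selected the population, since sampling came first. Freezing, bead beating and stool inhibitors can reduce amplifiable DNA, but that causes failed reactions rather than a different assemblage.

Nested PCR can favour one member of a mixture, so clean traces do not exclude some F, and further loci might reveal it. Yet a cat with A and F still carries A. Finer typing might also assign subtypes less associated with people, but my classification is only "potentially zoonotic assemblage", and the mainly wildlife-associated AIII should already be recognisable in the β-giardin sequence. Failure to amplify another locus would not erase two positive results either.

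What could remove the classification is A that never came from the cat. Twelve identical assemblage calls from separate homes make me consider that, especially as a positive control is also a source of template, and the usual reference strains are A. However, stray amplicon would have to take over two separate assays without producing mixed traces in stools already known to contain Giardia. Genomic contamination could affect both loci, but faces the same competition, and nothing stated points to it. That warrants a cheap control without lowering my forecast.

On that outcome I expect all twelve to keep the classification, with the loss of one possible, and I am confident enough to budget for twelve interviews. I will carry extraction blanks through both rounds of each PCR.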